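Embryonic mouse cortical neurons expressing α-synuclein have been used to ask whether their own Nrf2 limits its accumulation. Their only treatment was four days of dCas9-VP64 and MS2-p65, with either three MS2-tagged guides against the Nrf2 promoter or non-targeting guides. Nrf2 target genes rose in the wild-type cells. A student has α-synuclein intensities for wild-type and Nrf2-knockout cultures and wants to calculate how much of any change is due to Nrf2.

The usual calculation credits Nrf2 with the whole difference between treated and control cells, which goes wrong if the treatment also affects α-synuclein by another route. Let C be the control burden, b the fraction removed through Nrf2, and S any burden added by a chemical activator's stress. A simple model for the treated burden is T = C(1 − b) + S, so the apparent benefit is 1 − T/C = b − S/C.

When de-repressed cortical neurons receive 10 µM tBHQ, the last term may cancel the first. This is a plausible but unproven reason why targets rise while α-synuclein stays level. Chemical activators therefore need comparing for neuronal Jun induction at equal Nrf2 activation.

These neurons, however, received no electrophile. Thus S is zero, and both groups carry the same dCas9 machinery, leaving b = 1 − T/C.

The student should calculate that ordinary fraction for each independent culture and report its mean and confidence interval. A reduction in wild-type neurons that disappears in the knockouts can be assigned to Nrf2.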